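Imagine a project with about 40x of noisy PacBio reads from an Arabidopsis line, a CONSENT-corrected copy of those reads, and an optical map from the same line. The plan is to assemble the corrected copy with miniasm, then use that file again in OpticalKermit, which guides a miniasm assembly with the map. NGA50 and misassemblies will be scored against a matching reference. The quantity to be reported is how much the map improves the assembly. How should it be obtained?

Long reads arise as error-prone copies of random stretches of the genome. A corrector uses their overlaps to amend them, and miniasm joins overlapping reads into contigs, stopping where repeats or gaps leave no clear path. An optical map records the spacing of recognition sites along much longer molecules, giving independent evidence of where reads belong.

Contiguity therefore depends on the reads, the assembler and the guidance. To isolate guidance, the other two must stay fixed.

Reusing corrected reads causes trouble when CONSENT output enters Canu with Canu's correction turned off, which lowers Arabidopsis NGA50 more than tenfold. Many correctors can also fragment miniasm assemblies, which matters when choosing the best overall pipeline. Here, however, both arms use miniasm and the question is the map's contribution. Whatever correction does to the reads, both arms inherit it. Changing the input to one arm would confound the comparison, so reuse is exactly right.

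The procedure follows from this.

1. Fix one CONSENT-corrected file as the input.
2. Assemble it with unguided miniasm.
3. Assemble it with OpticalKermit and the map, keeping shared settings identical.
4. Align both assemblies to the reference and split contigs at misassemblies. Sort the aligned blocks from longest to shortest. NGA50 is the length of the block at which the running sum reaches half the reference length.
5. Calculate percentage gain as 100 × (guided NGA50 − unguided NGA50) / unguided NGA50.
6. Count misassemblies in each assembly under the same rules.

Error-free simulated maps give gains from a few percent to about a third without extra misassemblies, but a real map's benefit has to be read from your own pair of runs. If NGA50 rises and misassemblies do not, report the gain and adopt the guided assembly. Otherwise, report both measures and keep the unguided one.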